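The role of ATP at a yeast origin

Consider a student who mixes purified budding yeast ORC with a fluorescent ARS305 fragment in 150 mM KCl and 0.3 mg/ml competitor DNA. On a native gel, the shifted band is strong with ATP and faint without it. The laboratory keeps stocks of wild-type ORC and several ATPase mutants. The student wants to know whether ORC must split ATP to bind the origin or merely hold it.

Most workers would reach for Orc4-R267A, an arginine-finger mutant that cannot hydrolyse ATP and gives normal footprints in mild buffer. In a gel shift this stringent, however, expect it to bind weakly with or without ATP, while wild type is stimulated about sevenfold. Taken alone, the mutant makes hydrolysis seem essential.

The sounder test changes the nucleotide.

1. Incubate subsaturating wild-type ORC with ATP, ATPγS or no nucleotide. Treat the nucleotide-free mixture with apyrase before adding ORC.
2. Run any mutant through the same series. Include an Orc1 Walker A mutant and a probe with a disrupted ORC site as controls.
3. Using the single-ORC band, calculate shifted/(shifted + free), and normalise to wild type with ATP on the same gel.

Wild type should bind about equally with ATP and ATPγS. If it does, poor binding by R267A cannot be assigned to lost hydrolysis. ATPγS is hydrolysed slowly, so measure turnover during long incubations. The mutant's defect is documented at only one origin, and these lanes will show whether it applies to yours.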